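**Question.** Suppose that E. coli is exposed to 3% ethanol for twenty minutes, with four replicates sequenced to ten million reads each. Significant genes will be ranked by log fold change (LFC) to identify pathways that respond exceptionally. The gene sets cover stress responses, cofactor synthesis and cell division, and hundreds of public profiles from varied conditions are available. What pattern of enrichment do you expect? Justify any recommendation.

**Model answer.** The groups being compared differ in a background property that contributes to their scores. Such a property is easily mistaken for the one under study. For example, slow-growing yeast gain little volume before committing to division, and so appear to commit early even when their timing is normal.

Here the background property is transcriptional plasticity, a gene's variability across conditions in general. Stress genes tend to swing widely, whereas many essential and metabolic genes barely move. I therefore expect stress sets to be favoured. A shift that is remarkable for cofactor genes could sit mid-list and be reported as no response.

Because fold change partly reflects plasticity, it should be adjusted before ranking. Estimate plasticity from roughly 600–900 diverse E. coli profiles, as the standard deviation of log expression corrected for its mean. Fit log10|LFC| against log10(plasticity) by LOESS, separately for induced and repressed genes. Remove that trend, restore the signs, and report enrichment from both rankings, treating new hits as provisional.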